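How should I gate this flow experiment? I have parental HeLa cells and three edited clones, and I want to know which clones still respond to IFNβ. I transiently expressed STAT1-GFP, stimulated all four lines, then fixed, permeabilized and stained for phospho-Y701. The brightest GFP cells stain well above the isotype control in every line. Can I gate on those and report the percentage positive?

That percentage could label an unresponsive clone as normal. Excess STAT1 can become phosphorylated on Y701 without any input from the type I interferon receptor, and your gate selects the cells with the greatest excess. An isotype control cannot reveal this, because the phosphate is really there.

Your cells may be fine. The evidence is mostly qualitative blotting in mouse fibroblasts, and STAT1-GFP can depend properly on interferon in human lines such as U3A. Nobody knows why labs differ, so check directly.

1. If you can, drop the plasmid and stain endogenous STAT1. Your question does not require GFP, and this change matters most.
2. Add an IFNAR1-knockout line, and split every line into unstimulated and stimulated tubes. Do not assume the knockout will be negative or use it to set your zero.
3. If you keep the construct, include untransfected and GFP-only samples. Try less DNA, or weak stable or inducible expression, aiming for native abundance. Accept a level where knockouts are dim and parental cells shift clearly. This remedy is sensible but unproven.
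4. Blot unsorted lysates to score the fusion and native proteins separately, since the cytometer adds their signals together. Native STAT1 in a transfected culture may also be activated, so GFP-negative neighbors are not a clean baseline.
5. Stain for total STAT1 too. Within matched expression gates, divide background-corrected median phospho-Y701 by the corresponding total STAT1 value. Divide the stimulated ratio by the unstimulated ratio. Parental cells should land well above one and knockouts near one.
6. Trace any resting signal. If GFP alone provokes it and receptor loss abolishes it, suspect secreted interferon. If it climbs with STAT1 dose and survives receptor loss, suspect overexpression. Both may operate in parental cells.

Once those controls behave, report each clone's fold induction beside theirs.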